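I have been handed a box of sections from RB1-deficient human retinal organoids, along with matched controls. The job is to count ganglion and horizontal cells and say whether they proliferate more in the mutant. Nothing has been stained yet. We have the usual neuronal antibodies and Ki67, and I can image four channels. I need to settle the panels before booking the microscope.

Above all, I must read a cone-lineage marker in every cell I count. Cycling cone precursors in this material can carry SNCG and PROX1, so I could report multiplying neurons when their share is really dropping. Another neuronal antibody might label the same impostors, and a neighboring section would not tell me which cell was which.

That fixes my channels as DAPI, Ki67, either SNCG or PROX1, and the cone marker. I will try RXRγ, moving to CRX or OTX2 if it removes control neurons, and make sure my choice labels the tumor cells.

Working through z-stacks, I will keep only lineage-positive, cone-negative cells as candidates. My cycling fraction is the Ki67-positive share of those. Double positives over all lineage-positive cells gives me contamination for each antibody and genotype, which I need because this scheme is unbenchmarked. I also want counts per organoid, since tumor growth dilutes percentages.

If some candidates still cycle, I will run a VSX2 panel before believing they are neurons, because they could be progenitors.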